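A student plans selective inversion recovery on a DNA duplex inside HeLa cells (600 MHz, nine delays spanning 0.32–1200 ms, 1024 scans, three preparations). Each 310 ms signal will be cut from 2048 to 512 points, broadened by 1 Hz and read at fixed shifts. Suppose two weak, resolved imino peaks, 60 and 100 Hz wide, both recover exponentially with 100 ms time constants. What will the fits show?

The step that looks most damaging is discarding three quarters of each signal. Keeping 512 of 2048 points leaves about 78 ms. Lines 60 and 100 Hz wide decay with time constants of 1/(π × width), about 5.3 and 3.2 ms, so even the slower one has passed through more than fourteen time constants before the cut. Truncation would matter for lines a few hertz wide, but here it removes essentially only noise. The 1 Hz broadening adds less than 2% to either width. Both operations are also identical at every delay, so they cannot alter the recovery, which is encoded between spectra.

Reading at fixed shifts could mislead if the peaks moved or changed width. The resulting point spacing of about 13 Hz samples both adequately, and drift would need to approach tens of hertz to matter much, which is unlikely on a locked instrument.

The tube and medium deserve more thought, because they also confine packed cells with little oxygen. Nine delays at 1024 scans will take roughly several hours, during which acidification, leakage or degradation could change imino intensity or exchange. Collected in order, the delays could turn that drift into an apparent rate change. It would take a substantial change during the run to shift the fit appreciably, and the stipulated clean recoveries give no sign of one. Interleaving delays and checking the supernatant afterwards would cover this.

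The fits should therefore return about 100 ms for both peaks, or rates near 10 per second, indistinguishable within error. The delays bracket this well, with the longest reaching twelve time constants. At equal area, the broader peak will be lower and its fit somewhat less precise. These are apparent recovery rates, combining water exchange with magnetic relaxation, so equal values do not by themselves establish equal base-pair opening rates.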